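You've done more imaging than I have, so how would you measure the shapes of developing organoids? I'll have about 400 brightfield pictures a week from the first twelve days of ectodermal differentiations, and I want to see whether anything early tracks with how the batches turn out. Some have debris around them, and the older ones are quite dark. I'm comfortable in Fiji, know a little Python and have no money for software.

I'd segment each organoid with a Fiji macro and analyse the measurements in Python. Consistent pictures matter most, so fix the magnification, lamp and exposure, image on the same days, and put batch, day and well in each filename.

Correct the illumination by dividing by a blank image, apply a Gaussian blur of about 2 pixels, threshold with Otsu and fill holes. Remove debris with a binary opening, then keep the largest object. Save outline overlays and skim them weekly. If attached debris defeats this, train ilastik or Labkit, both free, on about 20 varied images. Gently pipetting away loose cells helps, provided you treat every batch alike.

Record area, aspect ratio, solidity, circularity and intensity relative to background. Circularity is easily distorted by ragged outlines, so trust solidity more. Dark organoids usually outline well, but their interiors won't yield useful texture. I'd also measure the translucent rim, blinded, since it may say more about ectodermal fate than shape does. Average its thickness at three points with the line tool on day 3, before darkening hides it. In inner ear organoids, more BMP4 thins the rim and about 36 µm suggests the right dose, but that may not hold in every lab or protocol, so check it against your own outcomes.

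Define success beforehand, such as the fraction positive for your endpoint marker, and plot it against batch medians for a few features, including growth rate. Your sample size is the number of batches, so treat patterns as leads until they hold in later runs. Start by checking the macro against 30 hand-drawn outlines.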